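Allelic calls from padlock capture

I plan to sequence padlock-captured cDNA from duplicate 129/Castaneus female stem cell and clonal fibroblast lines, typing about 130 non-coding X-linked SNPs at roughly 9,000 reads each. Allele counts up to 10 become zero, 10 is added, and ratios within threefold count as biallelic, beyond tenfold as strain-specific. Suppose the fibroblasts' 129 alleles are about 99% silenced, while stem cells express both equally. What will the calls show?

At a typical fibroblast site, 9,000 reads will divide into roughly 90 from 129 and 8,910 from Castaneus. Neither count is zeroed, and adding 10 gives 8,920/100, or about 89-fold in favour of Castaneus. In stem cells, about 4,500 reads per allele give a ratio near one.

The cutoffs are a matter of judgement, so could they be deciding the result? That would require sites to lie near a boundary. Here, 129 expression would have to rise from about 1% to 9% of reads to lose a strain-specific call, and a stem cell site would have to skew beyond 75:25 to lose a biallelic one. Moving the cutoffs to twofold and twentyfold would change neither call. The zeroing and pseudocount matter mainly at sites with around a hundred reads or fewer, far below your typical depth.

Essentially all well-covered sites will therefore be biallelic in stem cells and Castaneus-specific in fibroblasts, as expected for an inactive 129 X. Any SNPs within Xist itself should be 129-specific in fibroblasts, and an occasional escaping site may be intermediate or biallelic.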